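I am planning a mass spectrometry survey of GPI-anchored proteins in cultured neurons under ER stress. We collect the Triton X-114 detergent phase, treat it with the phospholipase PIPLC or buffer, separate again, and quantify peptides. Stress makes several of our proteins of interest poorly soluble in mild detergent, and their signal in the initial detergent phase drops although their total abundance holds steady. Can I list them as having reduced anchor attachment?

That list could mislabel aggregated proteins as unanchored, because they can remain in the aqueous phase you discard. First incubate whole lysate in 3 M guanidine hydrochloride for 45 minutes. Dilute to 0.5 M with Triton X-114 buffer, warm, spin, and remove the aqueous layer completely. PIPLC may not cut at that concentration, so dilute the retained detergent twelvefold before digesting. Separate once more and look for enzyme-dependent peptide loss from detergent. This detects anchors but is unvalidated for measuring anchored fractions. Check cleavage using a well-folded anchored protein in each sample.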